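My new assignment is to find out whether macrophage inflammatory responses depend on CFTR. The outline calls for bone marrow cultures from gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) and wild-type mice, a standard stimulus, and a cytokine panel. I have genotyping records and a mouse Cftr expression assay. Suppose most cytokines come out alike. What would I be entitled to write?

A quick "CFTR is dispensable" would mistake these cells for CFTR-deficient ones. Marrow-derived macrophages from this strain express the human rescue transgene and contain CFTR protein. My records and mouse assay would miss that, and larger groups wouldn't help.

I need RNA from the differentiated cells of both genotypes, treated with DNase and amplified in parallel by RT-PCR with primers matching both species. Then I'll sequence. Human product in the knockout means expression, as long as the tube without reverse transcriptase stays blank.

With LPS, I should expect mostly wild-type responses and lower TNF-α. Human CFTR might be masking hyperinflammation, though simple substitution wouldn't explain that drop. Whatever the reason, those readings can't stand for CFTR loss.

What matters most is trying donors with no rescue transgene, such as Cftr-null, F508del or G551D mice. They may or may not show extra inflammation, but they take human CFTR out of the comparison. Since full knockouts often die early of gut obstruction, I'll request just a few animals, after verifying that their line isn't gut-corrected.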